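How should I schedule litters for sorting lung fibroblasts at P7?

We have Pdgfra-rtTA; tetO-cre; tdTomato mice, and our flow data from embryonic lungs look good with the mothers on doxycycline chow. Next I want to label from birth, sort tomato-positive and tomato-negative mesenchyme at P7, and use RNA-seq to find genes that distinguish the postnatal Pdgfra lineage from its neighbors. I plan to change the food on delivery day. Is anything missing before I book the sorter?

Best answer: Add a doxycycline injection for every pup on delivery day. Newborns do not eat chow, and milk probably carries too little drug. Lineage cells that fail to recombine will land in your tomato-negative tube and blur the expression differences you want.

Keep the mother on ordinary food through pregnancy. At P0, weigh the pups and give each 100 mg/kg intraperitoneally, using a 30-gauge or finer needle. With a 10 mg/mL solution in sterile saline, a 1.4 g pup gets 14 µL. Watch for leakage. Then feed the mother chow containing 625 mg/kg doxycycline until P7. Your positive fraction will reflect driver activity across that whole week.

The reported advantage over food alone comes from one laboratory and was not quantified, so check your first litter before paying for libraries. Stain for PDGFRα and count the fraction of positive cells that carry tomato. Undosed mice of the same genotype should have only rare red cells. If coverage is low, review your injection technique and then pilot repeat doses.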